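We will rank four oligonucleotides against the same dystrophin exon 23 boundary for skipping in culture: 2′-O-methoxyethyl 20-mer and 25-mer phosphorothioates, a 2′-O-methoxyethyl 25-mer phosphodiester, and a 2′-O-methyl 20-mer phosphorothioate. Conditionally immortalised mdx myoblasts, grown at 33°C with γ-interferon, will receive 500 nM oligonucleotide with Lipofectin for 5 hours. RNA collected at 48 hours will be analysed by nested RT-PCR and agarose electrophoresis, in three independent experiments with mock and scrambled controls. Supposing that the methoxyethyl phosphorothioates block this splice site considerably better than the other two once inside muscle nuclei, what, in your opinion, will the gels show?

The gel responds to the relative amounts of two amplified cDNAs, one containing exon 23 and one 213 bases shorter. If the oligonucleotides did nothing, I would see the full-length band with at most a sporadic trace of natural skipping, which the mock and scrambled lanes would show. Could carried-over oligonucleotide fake a result by blocking reverse transcription of unskipped RNA? A boundary oligonucleotide of the usual design pairs mostly with intron, leaving little to bind in mature message, so I think that unlikely.

Next I wonder about using undifferentiated cells. At 33°C with γ-interferon they make little dystrophin RNA, and their uptake may differ from that of myotubes. But nested PCR can detect scarce transcript, the target splice site is the same, and Lipofectin supplies the delivery. To reverse a considerable difference in potency, the cell state would have to favour one chemistry strongly. I see no reason for that among three similarly charged phosphorothioates. The phosphodiester may be less stable or less well retained in nuclei, but that would reinforce the expected order.

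I also consider whether amplification could hide the difference. Nested PCR favours the shorter product, and 500 nM is a substantial dose, so strong performers could bunch together. However, the same two amplicons compete in every lane, so the bias should preserve their order. Erasing the gap would require the weaker compounds to approach complete apparent skipping too, which seems unlikely after a single transfection of dividing cells.

I expect the gels to show the strongest skipped bands, relative to full length, for the two methoxyethyl phosphorothioates. The 2′-O-methyl should give a weaker band, the phosphodiester a weak or barely detectable one, and the controls essentially full-length product alone. I would trust that grouping, while treating the percentages as semiquantitative and leaving the order of the 20-mer and 25-mer to the data.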